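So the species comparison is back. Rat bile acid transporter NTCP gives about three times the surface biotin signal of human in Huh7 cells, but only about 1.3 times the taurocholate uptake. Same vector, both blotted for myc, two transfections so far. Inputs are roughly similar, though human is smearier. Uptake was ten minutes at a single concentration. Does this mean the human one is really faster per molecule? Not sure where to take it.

Not necessarily. The ratios imply about 2.3 times more uptake per surface molecule for human, but my best bet is that ten minutes is past the linear phase, compressing rat's advantage. I could also be undercounting human: its smear is probably glycosylation, and biotinylation depends on accessible extracellular lysines, so orthologs can label differently at equal surface levels. Even a real difference could reflect human's generally lower Km rather than faster turnover.

First I'll run a time course from 15 seconds to ten minutes, subtracting uptake in sodium-free buffer. I'll also treat eluates with PNGase F, blot a dilution series, and compare exposed lysines on both predicted structures.

If the gap survives, I'll measure initial rates at roughly 1 to 200 µM taurocholate and compare Vmax per surface signal across three matched transfections. Before claiming faster turnover, I'd confirm surface levels independently of lysines with an extracellular tag or, more coarsely, confocal colocalization with a plasma membrane marker backed by fractionation.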